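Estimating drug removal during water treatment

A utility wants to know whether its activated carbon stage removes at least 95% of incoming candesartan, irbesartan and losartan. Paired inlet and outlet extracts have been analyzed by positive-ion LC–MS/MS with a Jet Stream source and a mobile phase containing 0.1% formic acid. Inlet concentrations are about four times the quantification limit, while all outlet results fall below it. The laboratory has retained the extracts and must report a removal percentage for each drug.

The common approach is to substitute half the quantification limit for each outlet result, but the answer then reflects the substitution. With inlets at four times the limit, these data show only that removal exceeds about 75%. Demonstrating 95% requires a limit at least five times lower.

The mobile phase is the first place to seek that improvement. On Jet Stream sources, most sartans can yield roughly an order of magnitude more [M+H]+ signal when 1 mM ammonium fluoride replaces formic acid. This is a class-specific benefit, and negative-mode acidic herbicides or perfluorinated acids would change only modestly. Its size has not been widely confirmed, so it must be measured locally.

First, prepare a standard that will remain linear after at least a tenfold increase, typically 5–10 ng/mL for a 2 µL injection. Acquire replicates with each additive, examining both polarities. Flush well between eluents and use broad acquisition windows to accommodate the pH change. Express each drug's gain as the ratio of its mean areas, fluoride over formic acid.

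Second, establish the new limit as the concentration at which the weaker transition has a signal-to-noise ratio of 10, and verify it in outlet extract. Extra area helps only if it outpaces the noise.

Third, determine the matrix effect separately for inlet and outlet as 100 × (spiked extract area − unspiked extract area) / solvent standard area. Values of 80–120% are desirable. Labeled surrogates remain necessary because unequal suppression would distort the removal estimate.

Finally, recalibrate, reanalyze both sets of extracts, and calculate removal as 100 × (1 − outlet concentration / inlet concentration). Where the outlet is still unquantifiable, insert the new limit and report a lower bound. A tenfold lower limit would move that bound to about 97.5%, enough to answer the utility's question.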